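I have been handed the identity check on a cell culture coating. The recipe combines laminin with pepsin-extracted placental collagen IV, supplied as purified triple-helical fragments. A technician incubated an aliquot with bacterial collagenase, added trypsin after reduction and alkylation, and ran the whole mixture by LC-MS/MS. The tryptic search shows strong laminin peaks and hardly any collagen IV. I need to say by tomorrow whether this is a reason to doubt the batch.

A table like this arises by matching spectra to peptides with trypsin cuts at both ends. Collagenase chops helical collagen at other sites, so most of its products go unmatched.

I would not accept that explanation for a whole digest of retinal vascular basement membranes. Collagen IV stays prominent there, probably because its NC1 domains survive collagenase and yield strong tryptic peptides. But our ingredient consists of purified helical fragments from a pepsin extraction. It has essentially no NC1 domains to contribute, so the straightforward reading holds, and I should expect little collagen signal.

I will review the laminin identifications and the blank as usual, then report that weak collagen IV is expected from this preparation. I will not calculate an α1:α2 ratio from stray peaks.

The result gives me no reason to doubt the batch, although it cannot confirm that collagen was added. For that part of the identity check, I will request a fresh aliquot, heat-denatured and digested with trypsin alone, and allow for hydroxyproline in the search.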